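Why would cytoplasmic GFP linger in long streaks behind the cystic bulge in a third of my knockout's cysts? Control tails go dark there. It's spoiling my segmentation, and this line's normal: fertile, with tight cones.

My best bet is an individualization defect. The bulge should strip out cytoplasm, so GFP behind it suggests some is being left on the tails. Tight cones can travel without enclosing spermatids or clearing their cytoplasm, and the other two thirds of cysts could easily keep males fertile even if these fail completely.

1. Check for retained cytoplasm first, using fine z stacks. Streaks within the bundle, especially with swellings along the tails, support this.

2. Look for overlap in the same stacks. A younger cyst lying alongside will stay bright past the bulge, and teasing the cysts apart will remove the streak.

3. Consider handling damage if streaks occur mainly in kinked or stretched cysts. Compare intact testes from both genotypes, with matched age, GFP copy number and imaging settings.

If the streaks hold up, score them blind in about ten males per genotype, then test a rescue or the knockout over a deficiency. Serial mating may expose reduced fertility.

Before calling the line normal, compare cross sections from several knockout and control males by electron microscopy. Use mature cysts, since immature ones normally share cytoplasm. Score membrane enclosure and cytoplasm removal separately, because a tail with its own membrane can still retain excess cytoplasm.

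For segmentation, locate the bulge from the cones in an actin channel, then measure GFP in a fixed window behind it. Keep the streaky cysts in the dataset, because they may be your phenotype.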